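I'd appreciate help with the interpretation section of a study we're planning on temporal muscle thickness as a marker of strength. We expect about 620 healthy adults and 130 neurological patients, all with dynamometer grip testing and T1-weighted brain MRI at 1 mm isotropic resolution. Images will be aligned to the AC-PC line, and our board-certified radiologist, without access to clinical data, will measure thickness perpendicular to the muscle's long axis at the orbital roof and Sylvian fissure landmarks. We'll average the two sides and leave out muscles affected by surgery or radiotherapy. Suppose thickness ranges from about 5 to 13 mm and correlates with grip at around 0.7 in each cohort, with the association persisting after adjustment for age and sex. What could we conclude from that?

Let's start with what we actually measure, which is the distance between two tissue boundaries on a chosen slice. Another reader could pick slightly different edges, but with fixed alignment, landmarks and two sides averaged, we'd expect disagreement of roughly half a millimetre to a millimetre, against an 8 mm range. Now imagine thickness had nothing to do with strength. Could our reader produce 0.7? The errors would have to follow grip values the radiologist never sees. Random error would weaken the correlation, and a consistent offset would leave it unchanged.

What else could give the signal? Men and younger people have thicker muscles and stronger grips, but our association survives that adjustment. Body size may contribute too, although larger people carrying more muscle is partly what we want the marker to capture.

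So we can conclude that temporal muscle thickness is a useful correlate of grip strength in both healthy adults and neurological patients, carrying information beyond age and sex. The unadjusted correlation corresponds to about half the variance in grip, and we should report the adjusted estimate beside it. That supports a surrogate marker on existing MRI, though it is too imprecise to replace dynamometry in an individual.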